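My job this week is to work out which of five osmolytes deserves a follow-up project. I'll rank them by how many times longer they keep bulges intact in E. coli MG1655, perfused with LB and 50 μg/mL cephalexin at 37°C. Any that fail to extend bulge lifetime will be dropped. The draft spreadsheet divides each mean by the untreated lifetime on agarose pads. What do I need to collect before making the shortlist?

I need a different denominator. These bulges last longer on average under perfusion than on pads with no protectant at all, so a useless osmolyte could make my shortlist.

I'll run a channel matched for device, flow, cephalexin and medium switch, omitting only the osmolyte, and divide by its mean. Bulges detached by flow, which can persist without growing, probably explain the extra time, so I'll try scoring detachment separately and list its fraction for each condition. Only compounds that beat the matched channel will go forward.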